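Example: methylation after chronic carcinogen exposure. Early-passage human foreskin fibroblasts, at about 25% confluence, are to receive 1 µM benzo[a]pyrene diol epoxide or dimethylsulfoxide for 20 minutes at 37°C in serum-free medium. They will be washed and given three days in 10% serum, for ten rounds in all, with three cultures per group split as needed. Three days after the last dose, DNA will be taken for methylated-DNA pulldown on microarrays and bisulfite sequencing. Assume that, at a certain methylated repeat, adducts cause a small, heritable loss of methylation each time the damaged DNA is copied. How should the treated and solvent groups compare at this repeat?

Benzo[a]pyrene diol epoxide needs no metabolic activation and reacts with DNA within minutes, mainly at guanines, so a 20-minute pulse is enough to form adducts. The assumed methylation loss then requires cells to copy that DNA before repair is complete.

Could repair or growth arrest prevent this? Removing these adducts takes many hours to days, and early-passage fibroblasts at 25% confluence are actively cycling. Twenty minutes without serum will not make them quiescent. Damage will slow replication and stop some cells, but survivors can copy past remaining adducts, and three days in serum, with splitting as needed, gives them time and room to do so. Because each loss is inherited, later repair does not erase it, and successive rounds add to it.

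The treated cultures should therefore be less methylated at this repeat than the solvent cultures, by an amount accumulated over ten rounds. Bisulfite sequencing should show a lower fraction of methylated CpGs, with weaker pulldown signal if the array covers the repeat and the change is large enough to resolve.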